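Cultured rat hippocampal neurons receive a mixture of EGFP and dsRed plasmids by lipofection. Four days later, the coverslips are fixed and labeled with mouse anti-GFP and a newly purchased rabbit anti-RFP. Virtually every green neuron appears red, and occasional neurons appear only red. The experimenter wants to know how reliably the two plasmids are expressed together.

**1. What besides co-expression could produce this picture?**

Some rabbit anti-RFP antibodies also bind EGFP, making neurons without dsRed look double-positive. How often this happens is unknown.

**2. Don't the red-only neurons demonstrate specificity?**

No. They show that dsRed does not stain green, leaving open whether EGFP stains red.

**3. What would decide the matter?**

Stain and image EGFP-only coverslips identically, with all antibodies. If even bright neurons stay red-negative, count the overlap. If they turn red only when anti-RFP is included, validate a replacement or image native dsRed without that antibody.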